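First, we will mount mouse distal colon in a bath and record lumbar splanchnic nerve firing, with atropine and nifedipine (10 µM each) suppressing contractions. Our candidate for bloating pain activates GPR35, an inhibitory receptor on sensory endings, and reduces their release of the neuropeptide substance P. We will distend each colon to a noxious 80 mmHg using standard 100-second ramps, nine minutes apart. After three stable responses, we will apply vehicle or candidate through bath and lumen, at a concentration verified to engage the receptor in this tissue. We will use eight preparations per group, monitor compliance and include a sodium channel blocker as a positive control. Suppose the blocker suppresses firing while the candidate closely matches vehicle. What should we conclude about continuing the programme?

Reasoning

Suppression by the sodium channel blocker would show that the recording can detect reduced firing. Failed delivery would be an unlikely explanation for the candidate's result, since it reaches both surfaces at a concentration known to engage the receptor. Drift and altered wall stiffness are covered by the vehicle group and compliance monitoring. Eight preparations could miss a small effect, but a close match with a narrow confidence interval would argue against a large one.

The harder question is whether this response depends on the process the candidate inhibits. Distension opens mechanically gated channels in sensory endings and generates action potentials directly, without requiring substance P. The peptide acts mainly as an amplifier, released when nociceptors are strongly activated or irritated and then increasing excitability and acting on nearby muscle, vessels and immune cells. A pressure of 80 mmHg is noxious and may release some, but stable responses in an otherwise unprovoked colon give no evidence that it contributes appreciably to firing. Atropine and nifedipine further remove any contribution that would arise through contraction.

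If substance P adds little to the baseline response, even abolishing its release would leave firing close to vehicle. The blocker cannot reveal this limitation, because it stops action potentials whatever their origin. Bloating pain, meanwhile, often involves hypersensitivity to ordinary distension. A drug that removed the excess sensitivity while sparing normal mechanical signalling could be useful and still give exactly the proposed result.

This result would not justify stopping the programme. It would show only that the candidate has little effect on baseline distension responses in a relaxed colon, and the risk of a false negative for pain relief is substantial. Continue to one decisive experiment, comparing candidate and vehicle in colons sensitised by a stimulus that releases substance P, such as a TRPA1 agonist. Include an NK1 receptor antagonist to confirm that the added firing depends on the peptide. Failure there, with the antagonist working, would be good grounds to stop.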